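Finding the signalling protein Wnt3a mostly in large assemblies, you might conclude that it hardly binds its serum carrier, afamin. But routine heat inactivation of serum reduces that complex, probably by damaging the carrier. More generally, a habitual preparation step can disable one component while the whole seems unchanged.

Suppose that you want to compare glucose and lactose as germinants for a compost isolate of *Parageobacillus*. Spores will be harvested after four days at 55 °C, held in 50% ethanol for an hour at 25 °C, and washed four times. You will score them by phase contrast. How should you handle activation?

The habitual choice, 100 °C for 30 minutes, would put heat ahead of a functional measurement.

| Cell culture | Spore assay |
|---|---|
| Serum is heated | Ethanol-cleaned spores are heated |
| Wnt3a is still present | Spores are still present |
| Carrier binding falls | Sugar response falls |
| Binding seems naturally weak | The isolate seems naturally unresponsive |

The table cannot tell you that the damage here depends on the combination. In *Geobacillus* and *Parageobacillus*, ethanol alone activates spores, as does heat alone. Ethanol followed by heat leaves germination at 5% or less, even with washing between them.

Use your ethanol-cleaned spores without heat activation. If you prefer heat, clean a separate portion with water only, heat it, and cool it on ice. Incubate at 55 °C with each sugar and with buffer alone, then count dark and grey spores among 100–150 at zero and four hours.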